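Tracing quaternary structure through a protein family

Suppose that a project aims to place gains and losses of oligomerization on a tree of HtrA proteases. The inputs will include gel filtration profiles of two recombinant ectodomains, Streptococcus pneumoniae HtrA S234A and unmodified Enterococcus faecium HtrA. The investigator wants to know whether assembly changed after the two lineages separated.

Score each species from its active wild type. This means adding unmodified pneumococcal protein to the panel, since it can be purified without inactivation. Verify integrity and activity, then run it beside S234A and the enterococcal protein on a single calibrated column, with a common buffer and the same series of loads. Resolve uncertain masses by light scattering.

The original panel would suggest a false evolutionary difference. Pneumococcal S234A produces hexamers alongside monomers without added substrate, but both wild-type ectodomains elute as monomers. Entering a trimer by analogy with Gram-negative or human HtrAs would also be wrong.

Why does the mutant form hexamers? The cause is unknown. The substitution does disturb the protein as far away as the PDZ domain, so changed communication between domains might promote assembly. Alternatively, the disabled enzyme might gather around peptides from its E. coli host.

Leave the mutant hexamer off the tree. Where both wild types run as monomers, score the soluble ectodomains alike under those conditions, and infer no change in assembly between them.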